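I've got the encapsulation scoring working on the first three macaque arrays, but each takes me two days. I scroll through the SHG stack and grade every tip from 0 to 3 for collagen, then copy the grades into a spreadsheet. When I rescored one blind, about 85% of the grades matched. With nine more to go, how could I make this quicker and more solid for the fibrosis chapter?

Your 85% blind agreement is respectable, so keep the scale and automate the handling. Write a Fiji or napari script that fits the electrode grid from four corner tips, crops a small stack around each, and shows coded, shuffled projections with a side view. One keypress should save each grade to a CSV. Check it against a finished array first, opening full stacks only for doubtful tips.

Tip collagen can also be normal pia, so compare any vessels in a mirrored whole-array view with pre-insertion photographs. A match, with large late spikes there, suggests pia displaced at removal. Exclude that tissue from fibrosis scores, and analyse with and without unresolved tips.

For the chapter, fix an example image for each grade, have a colleague score about 100 tips across arrays, and report weighted kappa. Mark broken or obscured tips as missing, and treat the array or animal as your replicate, since neighbouring tips aren't independent.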